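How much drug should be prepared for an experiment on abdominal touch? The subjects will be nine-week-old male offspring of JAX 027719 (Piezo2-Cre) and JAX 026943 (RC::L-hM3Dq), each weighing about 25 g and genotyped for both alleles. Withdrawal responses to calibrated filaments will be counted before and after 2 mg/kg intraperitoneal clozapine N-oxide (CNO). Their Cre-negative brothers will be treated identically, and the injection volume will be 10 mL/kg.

Start with how the response arises. Cre switches on the excitatory receptor hM3Dq in cells that have made Piezo2, and injected CNO activates it throughout the body. The dose must therefore suit the whole animal, whichever organ is measured.

In young adults of this cross, that requirement divides the sexes. Females die at 1–3 mg/kg and develop labored breathing above about 0.01 mg/kg, while males tolerate ordinary dosing. The reason for the difference is unsettled, but these subjects are young adult males of exactly that cross, so the usual calculation applies.

Concentration equals dose divided by injection volume, giving (2 mg/kg)/(10 mL/kg) = 0.2 mg/mL. A 25 g mouse receives 0.025 kg × 10 mL/kg = 0.25 mL, containing 0.05 mg.

Next, each mouse's change from baseline combines receptor activation with any effects of handling, retesting and CNO itself. Cre-negative brothers experience everything except receptor activation. Subtracting their mean change from that of the double-positive males therefore estimates the effect you want.

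Prepare 0.2 mg/mL CNO and inject as planned.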